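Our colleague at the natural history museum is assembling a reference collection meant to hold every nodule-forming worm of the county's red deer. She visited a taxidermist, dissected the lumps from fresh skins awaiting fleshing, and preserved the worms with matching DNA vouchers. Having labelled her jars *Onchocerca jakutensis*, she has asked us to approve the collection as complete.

She should first visit a deer larder and search freshly skinned, untrimmed carcasses, following the fascia from the shoulder blades to the sacrum and down the thighs. The back fascia is where *O. flexuosa* nodules usually stay when the skin is pulled away. A taxidermist's skins mainly supply *O. jakutensis*, whose nodules adhere to them, so the gap in her jars says little about the county's fauna. Approval should wait until she has collected from carcasses and their matching skins, and identified both sets by morphology and sequencing.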